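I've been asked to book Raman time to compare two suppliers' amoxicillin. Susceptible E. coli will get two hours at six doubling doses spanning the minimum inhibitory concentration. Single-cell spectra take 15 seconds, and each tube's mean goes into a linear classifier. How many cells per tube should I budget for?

One mean per tube presumes that its members behave alike. If they don't, a large change in some gets lost. Thawed cartilage microtissues can score well on overall viability with their surfaces dead, because the interior holds most of the cells.

My equivalent of that interior is the cells that still look untreated. Worse, amoxicillin's responders can shift either way along the same nucleic-acid and protein bands. More cells would just pin down a cancelled mean, and both products would seem weak.

So the budget must suit a different analysis. I'll subtract the same-day control mean from every spectrum, label each cell with a radial-kernel support vector machine, which can recognise both tails, and compare the doses where the majority flips. I'll book eleven cells per tube and eleven controls, plus training sessions, and subsample a larger pilot to confirm that eleven suffice.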